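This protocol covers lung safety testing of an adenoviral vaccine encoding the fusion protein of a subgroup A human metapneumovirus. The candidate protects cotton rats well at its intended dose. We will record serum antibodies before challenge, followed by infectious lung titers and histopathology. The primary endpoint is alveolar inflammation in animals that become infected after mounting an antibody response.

Use a subgroup B challenge at the customary inoculum, together with vaccine doses that seroconvert only about three quarters of animals. Locate those doses in two- to threefold pilot steps, and analyze seropositive, infected animals separately. The reasoning comes from potent vectored RSV vaccines, whose responders resist even tenfold more matched virus, while the extra inoculum tends to inflame control lungs too. Mismatch permits breakthrough mainly when immunity is marginal. Transfer to metapneumovirus is unproven, so the pilot must confirm that antibodies and culturable lung virus occur together before enrollment expands.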